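A nanopore trace with few events is easily mistaken for a sample that is too dilute. The sensor counts peptides as they interrupt current through a small hole, but an excess of greasy ones keeps it blocked, possibly by sticking there. Adding more makes matters worse.

Poor release from a medicated gel film invites the same mistake. Loading more of a sparingly soluble drug can reduce the mass delivered, probably through precipitation within the gel. Both outputs fall when an awkwardly soluble material is oversupplied.

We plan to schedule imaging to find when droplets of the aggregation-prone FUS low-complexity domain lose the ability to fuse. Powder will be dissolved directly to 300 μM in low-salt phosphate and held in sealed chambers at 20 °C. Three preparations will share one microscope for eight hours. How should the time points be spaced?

The schedule presumes that a sticky material starts out active at one heavy loading, although loading alone can suppress activity. Fusion corresponds to pore events or drug release. If it stalls before the first image, we would mistake a concentration effect for rapid ageing.

This is only a possibility for FUS. In the TDP-43 low-complexity domain, however, excess protein gives smaller, nonfusing droplets and can lower turbidity, while dilution enlarges them. Locate the fusion window before booking.

1. Screen twofold steps from the lowest droplet-forming concentration, matching pH and age.
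2. Dilute clear or stalled concentrated samples with the same buffer and watch for several minutes. Low turbidity doesn't establish that they are near saturation.
3. Select a concentration whose fresh droplets are large and merge readily.
4. Follow it hourly in a pilot, then place the final time points around the decline in fusion.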